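Why should a good reagent miss a target that is certainly there? Small antibodies can bind purified C1r, a blood protein, very tightly and still give almost no signal in serum. The complex that C1r forms there probably blocks their approach, and separating it restores detection.

Chemical labels can fail too. Mouse TMC1 reaches the cell surface but takes up little of a lysine-directed tag, probably because its outer lysines hug the membrane or pair with opposite charges. Both reagents need an open route to the site.

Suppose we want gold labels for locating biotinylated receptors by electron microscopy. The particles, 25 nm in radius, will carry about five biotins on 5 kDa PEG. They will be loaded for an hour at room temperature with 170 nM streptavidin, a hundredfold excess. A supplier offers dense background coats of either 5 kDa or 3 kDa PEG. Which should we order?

The options differ in how far a rare site extends past its neighbours, and a site hemmed in by other molecules is seldom available. Streptavidin takes the place of the antibody or tag, and background PEG that of the complex or membrane. The longer coat probably submerges biotin, producing inactive labels and an undercount of receptors.

Order the 3 kDa background. When both lengths are 5 kDa, association is only about 10²–10³ M⁻¹s⁻¹, and most particles remain empty despite the excess. Unlike the serum complex, the coat must stay in place, so exposure has to be designed in.

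Before labelling, compare initial capture on a biotin surface with a saturated reference, at equal particle concentrations and below the transport limit. Subtract a blocked control from each. Taking five as saturated loading, estimate m = 5 × (rate/reference rate), and check that the empty fraction, exp(−m), is small.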